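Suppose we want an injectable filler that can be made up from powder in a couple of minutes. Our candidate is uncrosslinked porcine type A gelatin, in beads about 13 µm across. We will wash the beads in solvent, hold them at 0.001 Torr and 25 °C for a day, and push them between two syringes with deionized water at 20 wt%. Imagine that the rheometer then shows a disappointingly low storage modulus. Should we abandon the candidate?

A verdict of "too weak" would blame the formulation for something the drying can cause. We tend to assume that drying without heat is harmless, but high vacuum alone slows the wetting of these beads. A droplet sinks into air-dried powder in about a second and takes roughly six times as long on vacuum-dried powder. Why vacuum does this is unknown. The consequence, though, is clear: the beads hydrate more slowly, so they gel later, and our reading catches them before they have stiffened.

The step that matters most therefore comes a day before the measurement. Spread the washed beads in a thin layer somewhere ventilated, and leave them for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Then seal them. Resist giving them a last spell on the pump. If leftover solvent matters, as it will for an injectable, measure it separately.

Now put 400 mg of beads in one syringe and 1.6 mL of deionized water in another. Push out the trapped air, join the syringes, and mix at 25 °C for 100 back-and-forth cycles, one each second. Go straight to parallel plates and read the storage modulus at 25 °C, 1 Hz and 0.5% strain.

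What about powder that has already been on the pump? It can still gel. Put the beads and water together in one syringe, wait 60 minutes at room temperature, and then expel the air, mix and measure as before. Given that hour, both kinds of powder reach comparable stiffness.

Whenever you compare batches, match the cycle count, trapped air, soaking time and bead size, or you may mistake a difference in preparation for a difference in formulation.

Our filler has to be ready in minutes, so we keep the candidate and judge it on air-dried beads.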